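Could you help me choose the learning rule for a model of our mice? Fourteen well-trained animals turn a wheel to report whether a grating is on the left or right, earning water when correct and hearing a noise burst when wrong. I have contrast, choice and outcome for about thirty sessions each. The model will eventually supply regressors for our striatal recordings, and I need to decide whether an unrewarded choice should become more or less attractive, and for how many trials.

Base the rule on engaged trials, identified with a latent-state model. Trained mice sometimes ignore the grating and keep turning one way. Since they otherwise make few mistakes, these spells supply a large share of the errors, and a pooled fit can show repetition even if attentive mice switch. Your learning rule would inherit the wrong sign. Trimming session ends or correcting slow drift can leave abrupt spells untouched.

1. Within sessions, set win_k to the choice k trials back (right +1, left −1) if rewarded, otherwise zero. Define err_k likewise for errors. Fit each mouse with seven lags: logit P(right) = session bias + contrast terms + Σ(a_k·win_k + b_k·err_k). Negative b_k means switching.

2. Look for positive error weights that barely decay with lag, and for repetition that grows over consecutive errors. Both suggest contamination.

3. Fit a GLM-HMM, a hidden Markov model with a logistic choice rule per state, using stimulus and bias inputs and several initialisations. Compare one to four states by likelihood on held-out sessions. Leftward and rightward spells may each need a state.

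4. Call states engaged if they have steep psychometric curves and few easy errors. Assign trials at posterior probability above 0.8, and try other cutoffs.

5. Refit the regression separately for engaged and disengaged trials, keeping the original lags. Report both beside the pooled weights, with intervals across mice and error counts, since scarce engaged errors limit precision.

6. Repeat step 2 on engaged trials. Removing repetitive runs can itself create apparent switching, so simulate state-switching mice without history effects and run the entire procedure on them.

Take your rule's direction and duration from the engaged weights, judged against that null distribution. Evidence for sign reversal comes from one task, so never adjust states to obtain switching. Pooling is adequate if one state predicts equally well and neither warning sign appears.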